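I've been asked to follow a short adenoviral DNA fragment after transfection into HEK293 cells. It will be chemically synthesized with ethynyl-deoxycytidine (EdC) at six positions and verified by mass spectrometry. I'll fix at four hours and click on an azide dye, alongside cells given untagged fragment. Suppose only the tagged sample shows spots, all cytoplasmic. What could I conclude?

Sticky dye would be the obvious worry, but it would mark the untagged sample too. EdC in HEK293 makes me pause, because a label that cells must activate can fail in an unsuitable line. When these cells are fed EdC, replicating adenoviral DNA stays almost dark, probably because their kinases accept the analog poorly. Could my dark nuclei be equally misleading?

That failure requires the cell to do the incorporating. My alkynes are put there during chemical synthesis, so they travel with the fragment whatever the kinases do.

I could conclude that the detectable material is cytoplasmic at four hours, without excluding a few nuclear copies below my sensitivity. I'll keep EdC and run the ordinary copper click as planned.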